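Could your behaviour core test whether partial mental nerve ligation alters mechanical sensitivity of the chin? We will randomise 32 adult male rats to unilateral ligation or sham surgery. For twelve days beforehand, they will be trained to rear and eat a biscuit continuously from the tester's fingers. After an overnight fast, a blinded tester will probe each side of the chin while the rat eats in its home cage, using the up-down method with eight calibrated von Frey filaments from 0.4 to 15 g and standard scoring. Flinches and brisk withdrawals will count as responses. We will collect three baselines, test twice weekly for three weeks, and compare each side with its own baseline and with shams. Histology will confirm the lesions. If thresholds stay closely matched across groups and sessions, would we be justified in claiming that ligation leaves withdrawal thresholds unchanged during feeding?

Randomisation and blinding deal with the obvious sources of bias, and histology will tell us whether a null result simply reflects missed ligations. Twelve days of training and three baselines should also limit drift as the rats get used to us. What matters most for your claim is whether the filaments can locate a threshold under these conditions.

The biscuit keeps the chin within reach, but eating also suppresses withdrawal responses, partly through descending inhibition from the brainstem. A rat that has fasted overnight has a strong reason to keep eating, and its chin is already moving and being stimulated as it chews. Your wording, "during feeding", properly limits the claim to that state. It does not help, however, if feeding pushes the threshold beyond your strongest filament.

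Standard up-down scoring assigns 15 g to an animal that never responds. Suppose the true threshold during feeding were 40 g in shams and 20 g after ligation. Both groups would score 15 g, session after session, although ligation had halved the threshold. Numbness, which is also plausible after this injury, would be equally invisible. Comparisons with baseline and with the opposite side would share the same ceiling, and the close agreement would look like excellent precision. I cannot tell from the protocol whether your rats will reach that ceiling, but it is a substantial risk.

Matched scores alone would therefore not justify the claim. Before any surgery, I would test a few trained, fasted rats exactly as proposed and inspect their raw response sequences. We need responses and nonresponses that bracket a threshold comfortably inside the filament range. If we get them, we can run the study, and a suitably narrow confidence interval around the group difference would support your wording. If most rats eat through 15 g, we should rework the assay before operating, because all it could show is that they did not withdraw from forces up to 15 g while eating.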